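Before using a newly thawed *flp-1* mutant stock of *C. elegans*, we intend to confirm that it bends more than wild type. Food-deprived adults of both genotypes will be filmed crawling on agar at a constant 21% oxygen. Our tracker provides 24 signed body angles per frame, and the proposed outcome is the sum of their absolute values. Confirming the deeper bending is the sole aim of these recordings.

Total bending will be the outcome, as proposed. It can miss a response when regular undulation and turning move in opposite directions. In food-deprived adults crawling forward, this happens around DVA calcium peaks and partly during a gradual oxygen decline, and such experiments call for measuring the two modes separately.

Our comparison is at baseline under constant oxygen. There, loss of *flp-1* raises both undulation and turning, and the total detects the increase. Separating the modes is unnecessary for this stock check.

We will keep frames of forward crawling with reliable midlines, inspecting coiled postures for tracing errors and applying the same criteria to both genotypes. In each frame we will add the absolute values of the 24 angles, then average over frames to obtain one value per worm. We will compare genotypes with animals as the replicates and report the difference with its confidence interval. If the mutants' total is clearly higher, we will record the phenotype as confirmed and put the stock into use.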